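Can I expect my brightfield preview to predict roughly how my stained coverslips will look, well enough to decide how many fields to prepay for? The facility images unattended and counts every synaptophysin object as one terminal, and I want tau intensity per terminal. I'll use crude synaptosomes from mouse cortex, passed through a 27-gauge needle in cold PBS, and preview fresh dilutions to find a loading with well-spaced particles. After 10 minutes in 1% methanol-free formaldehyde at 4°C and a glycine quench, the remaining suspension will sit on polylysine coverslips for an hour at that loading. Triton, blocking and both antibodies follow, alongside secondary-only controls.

The preview shows fresh particles shortly after dispersal through a needle, whereas the facility sees particles that have been fixed in suspension, left to settle for an hour, permeabilized and washed. The two also detect different things. Brightfield picks up myelin, mitochondria and larger debris in a crude preparation while missing many small terminals, and only a fraction of the loaded material will attach and stain for synaptophysin. These errors run in opposite directions, with no reason to cancel.

A wrong density would only change the number of fields you need, but clumping would change the measurement. Synaptosomes tend to aggregate in salt solutions such as PBS, and the needle separates them only temporarily. Formaldehyde can then crosslink particles that are touching, especially if you fix the concentrated stock. Brief, cold, 1% fixation limits that risk without excluding it, and neither glycine nor dilution will undo the links. All of this happens after the material for the preview has been taken, so a well-spaced preview could still be followed by clustered coverslips.

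Unattended analysis would count each unresolved cluster as one terminal. Summed tau intensity would then rise with cluster size, while mean intensity would blend tau-rich and tau-poor terminals. Buying more fields would not remove either bias. Your secondary-only controls address nonspecific secondary binding and autofluorescence, but they cannot flag a cluster whose staining is perfectly specific.

I would therefore not prepay on the strength of the preview. First take a small batch at your chosen loading through the complete protocol and inspect it by fluorescence at the facility's resolution. If synaptophysin appears mostly as isolated puncta about a micron across or smaller, divide your target terminal count by the observed count per field and book that many. If large or lobed objects are common, attach the freshly dispersed synaptosomes to the coverslips before fixing them, and base the booking on those stained coverslips once they show separate puncta.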